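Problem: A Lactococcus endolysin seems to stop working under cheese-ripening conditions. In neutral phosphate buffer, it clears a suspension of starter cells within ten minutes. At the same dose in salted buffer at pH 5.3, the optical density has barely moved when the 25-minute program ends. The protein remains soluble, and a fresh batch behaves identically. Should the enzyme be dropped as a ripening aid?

Such traces can arise when an unfavorable buffer lengthens the quiet phase before cells burst. A slowed endolysin may wait over an hour and then clear the suspension rapidly, so 25 minutes cannot establish inactivity.

Repeat for at least three hours, longer if the trace has not settled, with enzyme-free cells in both buffers. Correct for their decay and fit a sigmoid. Report the steepest rate and, separately, the lag, where the steepest tangent crosses the starting plateau. Three hours is a thinly supported guide, so check that your curve finishes.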